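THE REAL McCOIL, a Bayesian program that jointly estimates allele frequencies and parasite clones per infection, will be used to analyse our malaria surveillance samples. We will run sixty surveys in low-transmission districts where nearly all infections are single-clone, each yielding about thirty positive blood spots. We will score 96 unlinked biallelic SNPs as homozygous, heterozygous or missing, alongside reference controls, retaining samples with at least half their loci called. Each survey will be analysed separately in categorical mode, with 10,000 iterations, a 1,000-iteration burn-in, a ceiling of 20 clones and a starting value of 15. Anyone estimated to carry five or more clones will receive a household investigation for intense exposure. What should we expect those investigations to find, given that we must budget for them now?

Five clones should leave an obvious mark. At a SNP with a minor allele frequency of 0.3, the chance that five unrelated clones all match is about 17%, so 83% of such loci should be heterozygous. Infections like that will be rare in these districts. What else could trigger a visit?

Field spots often contain less parasite DNA than reference controls, so could poor calls do it? Even 48 loci easily separate almost no heterozygosity from 83%, and a few percent of false heterozygotes might suggest two clones, but hardly five. Missing calls and scattered errors therefore seem insufficient. Would thirty samples give frequencies too noisy to use? The standard error is about 0.08 at that frequency, which is also too small to bridge the gap.

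What about starting at 15, when the truth is nearly always one? The program must then explain how supposedly complex infections look homozygous everywhere. It can push allele frequencies toward the extremes, since 0.98 to the fifteenth power is about 0.74, and treat the remaining minor-allele calls as misread heterozygotes. That fit is poor, but leaving it requires clone counts and frequencies to move together, while the sampler updates them separately. It may escape during burn-in, but I can't assume that for all sixty runs. A stalled run could flag much of a survey at once, and correct genotyping of the controls wouldn't reveal it.

I expect few true qualifying cases, with a real risk that most flags are computational artefacts leading to households with ordinary exposure for their district. I am fairly sure true cases will be scarce, but much less sure how often runs will stall. I would budget a small contingency, releasing it only after a rerun starting from one clone agrees and the person's raw calls show extensive heterozygosity. A high estimate from an almost entirely homozygous sample should send nobody into the field.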